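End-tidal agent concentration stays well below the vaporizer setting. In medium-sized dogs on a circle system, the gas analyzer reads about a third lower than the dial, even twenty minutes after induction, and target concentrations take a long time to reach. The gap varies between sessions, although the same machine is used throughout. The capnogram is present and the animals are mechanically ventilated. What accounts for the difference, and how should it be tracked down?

The likeliest cause is low fresh gas flow, because rebreathed gas, depleted by uptake, dilutes the vaporizer output. A one-third gap is normal at 0.5 to 1 L/min and varies with flow and dog size.

Run 4 L/min for five minutes, watching depth and blood pressure, and read the inspired concentration.

- If it approaches the dial, flow was responsible. End-tidal normally stays 10 to 20% lower because of uptake.
- If it stays low, suspect air entrainment, especially if oxygen and CO2 are also low. Check the sampling line, water trap, cuff and bellows.
- If nothing leaks, sample the fresh gas outlet. A low reading means refilling or reseating the vaporizer, then checking the analyzer against calibration gas before arranging vaporizer service.

Next time, use 2 to 3 L/min for 15 minutes and after each change, then titrate to end-tidal.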